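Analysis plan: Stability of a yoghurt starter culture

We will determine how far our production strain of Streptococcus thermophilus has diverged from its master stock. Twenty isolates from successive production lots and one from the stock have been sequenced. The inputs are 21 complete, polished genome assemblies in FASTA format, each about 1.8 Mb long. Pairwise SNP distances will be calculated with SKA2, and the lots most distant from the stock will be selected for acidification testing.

Run `ska build` on the assemblies at k=31 with default filters, then run `ska distance` and rank the lots. The minimum k-mer count needs no tuning. That setting matters when SKA2 works directly from reads below about 30×, where requiring five observations discards real variants and shrinks distances. Our inputs are assemblies, to which count filtering does not apply. Small distances will therefore be read as little SNP divergence from the stock, subject to the ordinary limitation that SNPs in repeats or within 15 bases of another variant can be missed.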